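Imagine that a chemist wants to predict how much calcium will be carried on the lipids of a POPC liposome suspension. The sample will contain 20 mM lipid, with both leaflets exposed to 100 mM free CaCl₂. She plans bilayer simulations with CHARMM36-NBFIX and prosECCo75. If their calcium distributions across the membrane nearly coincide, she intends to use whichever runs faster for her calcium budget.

**Would nearly coincident distributions make the models interchangeable for this purpose?**

They would not. NBFIX attaches far fewer calcium ions to POPC than prosECCo75 does, with little sign of it in the density profiles. Her estimate is proportional to the number attached, so the whole difference would pass into her budget.

**How should she calculate the calcium carried on the lipids?**

She should tally the distinct ions within 0.325 nm of any phosphate or carbonyl oxygen, averaging over a run in which ions repeatedly come and go. Dividing by the lipid count gives x. She then plots x against the concentration far from the bilayer, reads it at 100 mM, and multiplies by 20 mM. Each 0.01 ion per lipid represents 0.2 mM bound calcium.

**Which model should supply the figure?**

Both fall below the experimental binding isotherm for POPC, but prosECCo75 misses only slightly, whereas NBFIX misses by more. She should build the budget on the prosECCo75 contact count, regardless of which simulation is faster.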